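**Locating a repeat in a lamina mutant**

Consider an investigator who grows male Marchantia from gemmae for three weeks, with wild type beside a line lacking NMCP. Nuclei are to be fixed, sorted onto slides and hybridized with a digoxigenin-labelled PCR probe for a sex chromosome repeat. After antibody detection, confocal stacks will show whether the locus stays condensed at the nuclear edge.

Begin with 0.1% formaldehyde for both genotypes. Stronger fixation seems prudent for fragile nuclei, but a dose that wild type tolerates can erase the mutant's signal, even from a plentiful repeat. The stock required is final volume × target concentration / stock concentration, or 62.5 µL of 16% stock for 10 mL.

This starting value has only qualitative backing from one repeat in one species. Therefore, test both genotypes at 0.1%, 0.3% and 1%, each for 30 minutes under vacuum at the same temperature. Count intact nuclei with signal, including diffuse signal, and select one concentration giving sound DAPI outlines and similarly high detection in both.

When a mutant is blank, probe spreads fixed in 3:1 ethanol and acetic acid. Labelling there establishes that the target remains and argues for lighter fixation.

Confirm that the wild-type locus stays compact and peripheral, and look for mutant damage by comparing nuclear size and shape before and after hybridization. Finally, compare volumes and edge distances under identical fixation, stating the detection rates.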